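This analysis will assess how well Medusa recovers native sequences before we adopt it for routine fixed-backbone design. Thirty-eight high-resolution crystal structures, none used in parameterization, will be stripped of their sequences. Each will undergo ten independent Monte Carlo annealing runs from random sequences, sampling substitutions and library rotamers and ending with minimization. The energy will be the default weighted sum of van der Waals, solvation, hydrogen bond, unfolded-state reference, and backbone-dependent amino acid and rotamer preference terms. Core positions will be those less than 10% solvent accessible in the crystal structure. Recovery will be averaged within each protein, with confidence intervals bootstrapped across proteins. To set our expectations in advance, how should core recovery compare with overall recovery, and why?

I start with what constrains each residue. A buried side chain has to fit a cavity defined by the backbone and its neighbours, avoid clashes and satisfy any buried polar groups. Few amino acids can do that. At the surface, many polar residues have similar energies, and the native choice often reflects function, solubility or drift, which this energy function barely sees.

If I imagine adopting Medusa on good numbers and then finding that it designs poorly, what would the held-out structures and repeated runs have missed? One possibility is that the backbone-dependent preferences did the work, since native torsion angles carry information about sequence. Those terms should help considerably with glycine and proline, but they distinguish poorly among leucine, methionine and alanine in a helix, or valine and isoleucine in a strand. To explain a large core advantage, they would have to be much more informative at buried sites, yet they contain no direct information about burial or cavity shape. I expect them to raise the baseline without dominating the comparison. A run using only the preference and reference terms would measure that contribution if attribution matters.

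I also wonder about the crystal backbone having adjusted around its native side chains, which makes those residues unusually easy to fit back in. That does favour recovery, especially in the core, but it is part of the fixed-backbone task being tested. It limits extrapolation to new or approximate backbones without invalidating this benchmark.

I therefore expect core recovery to be clearly higher than overall recovery, as a rough estimate 45–60% against 30–40%. Tight packing and hydrophobic burial narrow the choices in the core, while the overall figure is diluted by permissive surface positions. Many remaining core errors should be conservative swaps between hydrophobic residues.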